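After weeks in the growth factor IL-3, a mouse marrow culture fills with granule-packed mast cells. They grab antibodies regardless of specificity and pass for other cell types. A control without antibodies can't show you this, but one with matched, irrelevant antibodies can.

Now consider tiny lipid-protein disks that ferry a signal to blood progenitors. Empty disks can raise cell numbers too, for reasons unknown, so a comparison with buffer flatters the cargo. In both cases, an informative control keeps the material and removes only the specificity.

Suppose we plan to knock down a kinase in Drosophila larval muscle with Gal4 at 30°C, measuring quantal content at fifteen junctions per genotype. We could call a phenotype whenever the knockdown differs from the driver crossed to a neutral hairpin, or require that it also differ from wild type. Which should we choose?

One reference retains the apparatus and the other strips it away. If the apparatus is active, they measure different starting points. The neutral-hairpin cross is our irrelevant antibody or empty disk, and wild type is our buffer. Our danger, though, is a missed effect, because a knockdown that abolishes compensation could fall right back to wild-type quantal content.

Choose the first rule. By some unexplained route, muscle Gal4 at 30°C can cut quantal size by 35–40% while release rises about 50% to compensate. Rear all groups together, and use wild type to see how far your baseline has moved. Hot larvae with impaired receptors can also fail to compensate, so before naming a homeostasis gene, repeat at 25°C and confirm that the knockdown persists.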